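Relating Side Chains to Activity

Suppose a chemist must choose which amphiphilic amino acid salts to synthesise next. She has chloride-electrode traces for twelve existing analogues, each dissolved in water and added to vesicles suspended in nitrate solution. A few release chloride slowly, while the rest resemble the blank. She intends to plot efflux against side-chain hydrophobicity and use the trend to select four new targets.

Every point on such a plot comes from two events: the compound reaches the bilayer, and it then moves ions. For self-associating amphiphiles, the stock solvent can affect the outcome. An analogue that appears inert from water may transport from DMSO, so the plot could mistake a delivery effect for a structural requirement.

Before choosing targets, remeasure the series, especially the negatives, from 5 mM stocks in neat DMSO added directly with stirring. Begin at 10 mol%, which is 100 µL for 5 mL of 1 mM lipid. Increase the volume as far as leakage in matched solvent blanks allows. Fit efflux at 270 seconds to the Hill equation, and plot the dose giving 50% efflux, stating stock solvent and concentration.

This default rests on one family and may not hold in every laboratory. In pH-gradient assays, 95:5 water/ethanol serves some members as well as DMSO, a contrast that remains unexplained. Test several analogues from DMSO, water and water/ethanol at one dose on one vesicle batch. Differences surviving blank subtraction show that delivery matters.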